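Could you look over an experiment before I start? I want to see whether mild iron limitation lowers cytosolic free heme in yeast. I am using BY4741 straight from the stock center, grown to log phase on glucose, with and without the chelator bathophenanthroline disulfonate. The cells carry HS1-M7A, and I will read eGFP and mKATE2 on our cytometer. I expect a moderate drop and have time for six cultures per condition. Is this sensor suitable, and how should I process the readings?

Yes, go ahead with M7A. It can miss a decrease in strains with functional Hap1, such as W303, where free heme is normally so low that the sensor starts almost empty and HS1 becomes the better choice. Your BY4741 is an S288C derivative with the transposon-disrupted HAP1 allele, so that concern does not apply. Expect M7A to start roughly a quarter to a little over half full, with room to fall. HS1 would be essentially saturated and could hide a moderate change.

1. Grow treated and untreated cultures side by side, and harvest them at matching densities.
2. Measure the eGFP/mKATE2 ratio in heme-depleted BY4741 to get R_empty, and in permeabilized, hemin-saturated BY4741 to get R_full.
3. Convert each culture's ratio R to occupancy with (R − R_empty)/(R_full − R_empty).
4. Compare the two groups, treating each culture as one replicate.

A drop beyond replicate noise means that cytosolic free heme has fallen. Report it as occupancy, since a concentration would depend on assumptions about sensor affinity and heme oxidation state.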